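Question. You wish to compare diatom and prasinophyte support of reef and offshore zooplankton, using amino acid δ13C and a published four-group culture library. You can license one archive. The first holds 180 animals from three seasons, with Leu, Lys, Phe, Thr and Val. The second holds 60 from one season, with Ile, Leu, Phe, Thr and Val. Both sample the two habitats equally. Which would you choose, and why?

Model answer. Each archive offers five predictors, but they are different fives. Predictors are not interchangeable: one may carry nearly all the distinction between two classes, and without it a classifier goes on issuing labels that mean little. More unknowns cannot compensate, because the overlap lies in the reference material.

The archives differ in having lysine or isoleucine, and the classes at stake are diatoms and prasinophytes. If those merge, a real difference between habitats will be blurred, and the animals may seem to feed alike.

Which omission matters has to be known from the cultures. Without Ile, diatoms and prasinophytes overlap too much for assignment. Without Lys, all four groups remain distinct. I would therefore take the second archive and confine my conclusions to its season. Since the evidence is a single library, I would centre each culture on its mean over those five amino acids, refit, and inspect cross-validated errors pair by pair. I would then centre the animals over the identical five and classify them.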